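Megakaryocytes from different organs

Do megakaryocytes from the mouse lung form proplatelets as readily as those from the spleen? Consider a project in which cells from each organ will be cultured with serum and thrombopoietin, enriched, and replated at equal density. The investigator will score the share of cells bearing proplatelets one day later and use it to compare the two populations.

The obvious choice is to replate in the growth medium, but that may understate what the cells can do. In certain cultures from mouse marrow and fetal liver, withdrawing serum from mature megakaryocytes increases the number that form proplatelets within 24 hours. Even for those tissues, laboratories disagree. For lung and spleen, the effect is a possibility to test, and it matters because an unequal response would make the gap between organs depend on the medium.

Retain serum until enrichment is complete. Then distribute each organ's cells between serum-containing and serum-free wells, holding density and thrombopoietin constant. At 24 hours, count the viable megakaryocytes and those with proplatelets, and repeat for a total of three independent isolations. A real improvement raises both the number and the share of proplatelet-bearing cells while preserving adequate viability. Loss of round cells raises only the share.

If both populations improve, compare them without serum. If neither does, use the customary medium. If only one improves, carry both media through the project and report the organ comparison in each.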